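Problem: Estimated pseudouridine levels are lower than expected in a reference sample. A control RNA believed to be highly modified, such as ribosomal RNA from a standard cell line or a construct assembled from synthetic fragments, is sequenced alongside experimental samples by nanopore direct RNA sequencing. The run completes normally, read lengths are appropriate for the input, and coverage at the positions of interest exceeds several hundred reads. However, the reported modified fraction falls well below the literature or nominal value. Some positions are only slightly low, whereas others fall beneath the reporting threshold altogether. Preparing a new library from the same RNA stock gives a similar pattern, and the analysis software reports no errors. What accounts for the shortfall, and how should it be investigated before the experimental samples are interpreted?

The most likely cause is systematic undercalling by the analysis. Pseudouridine models vary in sensitivity with sequence context and perform worse near other modifications, which are dense in rRNA. A reproducible, position-specific shortfall at high coverage fits this, and more sequencing will not correct it.

Begin with the unfiltered counts at the affected positions. In modkit, the modified fraction includes only confident calls on reads basecalled as U. In some contexts, pseudouridine can be miscalled as C or as a deletion, so modified molecules may be preferentially excluded. Compare valid coverage with total depth, and inspect the mismatch, deletion and failed-call columns. Many mismatches or deletions relative to an unmodified control suggest this loss. Report them separately and test those sites independently, but do not add them to the modified count, because they can also reflect variants or mismapping. Many failed calls point to the confidence threshold, which should be varied while monitoring false positives. Confident unmodified calls suggest either a model blind spot or RNA that really is unmodified. Basecalling a subset again with the current sup and matching modification models is a quick further test.

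On RNA004, even fully modified sites can show little U-to-C mismatch, so any estimate or filter based on it should be replaced by the Dorado fraction minus the rate for the same 9-mer in unmodified RNA. This may not hold in every context, so compare both signals at the control's known sites.

The second possibility is that the expected value is wrong for this stock, which a repeat library cannot reveal. Some rRNA sites are partially modified and vary with cell line and growth conditions, so comparisons should use sites shown by mass spectrometry to be nearly fully modified. For a synthetic construct, check the supplier's mass spectrum and restrict analysis to full-length reads. Finally, check the alignment, using a single copy of each rRNA and confirming that the literature numbering matches the reference.

If the cause remains unclear, measure several sites in the same stock by a bisulfite assay or SCARLET. A high result implicates the caller, whereas a low result implicates the material. Until then, treat experimental fractions as probable underestimates and missing calls as inconclusive. Comparisons of the same site between identically processed samples remain useful, but absolute levels require calibration with modified and unmodified standards in that sequence context, because no single correction factor applies.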